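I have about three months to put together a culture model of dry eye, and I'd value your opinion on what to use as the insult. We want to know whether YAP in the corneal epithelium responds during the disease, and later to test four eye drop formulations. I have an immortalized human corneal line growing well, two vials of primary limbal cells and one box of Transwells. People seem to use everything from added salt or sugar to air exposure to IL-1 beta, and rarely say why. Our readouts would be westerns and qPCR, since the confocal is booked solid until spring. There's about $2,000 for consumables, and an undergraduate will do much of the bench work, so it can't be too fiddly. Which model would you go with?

I'd use your immortalized line on ordinary plastic, in medium made hyperosmotic with NaCl. Hyperosmolarity is a core driver of dry eye, salt is what concentrates in tears, and an undergraduate can dose it reliably. Include mild doses, because patients' tears are typically around 310 to 360 mOsm, well below the popular 450 to 500, and YAP's response may reverse across that range. With sorbitol, an extra 100 mOsm/kg can lower inhibitory YAP phosphorylation, while an extra 200 or more raises it. This may not hold for salt or corneal cells, so check the direction at each dose.

1. Spend the first month finding conditions. Add 0, 25, 50, 75 or 100 mM NaCl, giving roughly 300 to 500 mOsm/kg depending on your medium, and check with an osmometer. Harvest at 20 minutes and at 1, 6 and 24 hours, keeping conditions with at least 80% viability.

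2. Standardize the cultures from the start. Use just-confluent cells, feed the day before, and spike in sterile salt stock, since density and fresh medium both move YAP.

3. Blot for phospho-S127 and total YAP, and run qPCR for CTGF, CYR61 and ANKRD1, plus IL6 and MMP9 as disease markers. Give the target genes more weight, since S127 alone can mislead under osmotic stress.

4. In month two, repeat your best condition three times. If mild and strong doses disagree, choose the one nearer patients' tears, even if its effect is smaller. Include sorbitol at matched osmolality to test for salt-specific effects, and YAP siRNA to test dependence. Confirm in one vial of primary cells, keeping the other in reserve.

5. Test the drops in month three, starting at 1:10 with matched vehicles. Measure final osmolality, because simple dilution can look like rescue, and check for benzalkonium chloride, which is toxic in culture.

Allow roughly $800 for antibodies, $600 for qPCR and $600 for culture supplies and siRNA.

Air exposure of stratified cultures is better if your drops are mainly lubricants or lipids, but it is variable, so save the Transwells for that final comparison and allow two to three weeks to grow them. IL-1 beta at 10 ng/mL suits anti-inflammatory formulations, though it models only the downstream inflammation.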